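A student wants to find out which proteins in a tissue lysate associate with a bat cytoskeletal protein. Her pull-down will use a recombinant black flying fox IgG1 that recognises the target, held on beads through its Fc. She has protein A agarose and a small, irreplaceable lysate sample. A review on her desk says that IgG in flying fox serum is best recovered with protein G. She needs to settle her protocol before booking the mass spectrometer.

Question 1. Does the review exclude her beads?

No. Serum may mix subclasses with different preferences, whereas her antibody has a single Fc.

Question 2. What should guide her choice?

She should use its subclass and, for an untested Fc, conservation of the CH2–CH3 contact residues. Recombinant black flying fox IgG1 binds both ligands, so she can start with protein A.

Question 3. What should she check before spending the lysate?

She should load antibody below bead capacity and compare heavy chain in the input, unbound and bound fractions. Substantial unbound intact antibody would justify protein G.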